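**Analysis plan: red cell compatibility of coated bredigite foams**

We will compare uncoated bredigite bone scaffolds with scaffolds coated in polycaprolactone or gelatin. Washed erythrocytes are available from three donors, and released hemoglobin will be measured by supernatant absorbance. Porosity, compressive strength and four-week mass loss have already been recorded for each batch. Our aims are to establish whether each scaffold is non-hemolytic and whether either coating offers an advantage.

The primary outcome will be hemolysis at 24 hours, with one-hour values reported alongside. Bredigite dissolves continuously, so uniformly low early readings could conceal large later differences.

For every donor and duration, we will prepare equally loaded triplicates, cell-free scaffold blanks, and saline (negative) and water-lysed (positive) controls. Percent hemolysis will equal 100 × (A_sample − A_negative)/(A_positive − A_negative), using blank-corrected values from that duration so that cell aging is not attributed to scaffolds.

Coatings will be compared within donors. Any claim of "non-hemolytic" or "no coating effect" will require the 24-hour data.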